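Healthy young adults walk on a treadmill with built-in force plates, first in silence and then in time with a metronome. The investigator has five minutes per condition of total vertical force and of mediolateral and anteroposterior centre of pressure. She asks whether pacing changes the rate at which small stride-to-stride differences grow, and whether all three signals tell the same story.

Most analysts would first compute log divergence curves and fit them all over one step or stride. Yet a waveform's period does not tell us when its divergence slows. Vertical force bends at around 0.5–0.75 stride and mediolateral centre of pressure at around 1.5–2 strides. Anteroposterior centre of pressure repeats with every step but bends last. Apparent disagreement among the signals could therefore come from fitting different phases.

Let each curve set its own limits. Using equal stride counts and a separate embedding for each signal, follow the mean natural log separation of neighbouring trajectories, y(t), until it settles. Rescale it as h(t) = [y(t) − y(0)]/[max(y) − y(0)], and find when h first reaches 0.1 and 0.9. The slope of the original y between those times, measured in strides, is the exponent.

The quoted timings rest on limited visual evidence, so examine every fit and try nearby thresholds. Avoid this rule if gradual creep provides most of the height. Test speed as a covariate, and add conventional fits for comparison with published values.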